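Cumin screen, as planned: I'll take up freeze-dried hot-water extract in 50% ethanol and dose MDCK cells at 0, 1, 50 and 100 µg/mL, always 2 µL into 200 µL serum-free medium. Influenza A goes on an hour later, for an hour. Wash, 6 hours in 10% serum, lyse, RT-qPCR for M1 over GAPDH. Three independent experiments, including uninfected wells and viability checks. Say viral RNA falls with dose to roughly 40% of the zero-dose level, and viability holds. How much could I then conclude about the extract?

Your powder contains what hot water extracted and freeze-drying retained, so much of the volatile oil is already gone. Taking it up in 50% ethanol may leave some polysaccharide and protein behind. Your top stock is about 10 mg/mL, so look for sediment, but any loss would make the nominal dose overstate exposure without creating inhibition.

The ethanol then reaches both cells and virus, and could in principle affect either. However, 2 µL into 200 µL gives about 0.5%, far below virucidal levels and generally tolerated for two hours. It is also the same in every well, including zero dose, so it cannot explain the trend.

Washing removes free extract and virus, making PCR inhibition by carryover unlikely. Leftover inoculum should be small beside six hours of new viral RNA, and preserved viability argues against cell loss.

You could conclude that the soluble extract reduces influenza M1 RNA accumulation dose-dependently, by about 60%, in an essentially single-cycle MDCK infection without detectable toxicity. The timing suggests an early effect, but does not separate action on virions, attachment, entry or early replication. Time-of-addition experiments and an infectious titre would show where it acts and whether virus output falls too.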